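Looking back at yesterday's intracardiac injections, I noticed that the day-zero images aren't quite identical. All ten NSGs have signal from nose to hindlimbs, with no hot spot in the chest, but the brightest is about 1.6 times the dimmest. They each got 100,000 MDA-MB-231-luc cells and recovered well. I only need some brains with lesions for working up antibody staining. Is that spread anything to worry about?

No, a 1.6-fold spread is normal for day zero, and small differences in delivered cells, luciferin timing and positioning easily account for it. Whole-body signal without a chest hot spot is what a good left ventricular injection looks like, so keep all ten.

Image weekly at a consistent time after luciferin, and expect to collect at around three to four weeks, sooner for weight loss, hindlimb weakness or neurological signs.

Head signal can come from the skull or jaw, so give luciferin about ten minutes before euthanasia and image the removed brains straight away to pick the best ones for staining.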